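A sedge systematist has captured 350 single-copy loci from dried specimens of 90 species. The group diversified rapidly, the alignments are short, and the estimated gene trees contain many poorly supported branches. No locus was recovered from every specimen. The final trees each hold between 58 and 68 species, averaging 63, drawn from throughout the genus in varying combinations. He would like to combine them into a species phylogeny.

Under incomplete lineage sorting, the most probable unrooted gene tree for any four species matches the species tree. This justifies seeking the tree that agrees with the most gene tree quartets. Short alignments add estimation errors, so it helps to give doubtful quartets less influence. The score of a candidate tree becomes the sum of w(g, q) over all genes g and quartets q that agree with it. Hybrid weighted ASTRAL derives the weight w from branch supports and lengths.

Missing species can upset this choice. With scattered absences of roughly 80% or more, the weighted program can lose to ASTRAL-III. One would then run Asteroid and unweighted ASTER as well as ASTRAL-III, which can itself fail on the sparsest inputs. Loci restricted to clades would point to support-weighted ASTRID.

Here, however, the missing fraction is 1 − 63/90 = 0.30, and each locus spans the genus. A given quartet appears in about 350 × 0.7⁴, or 84, genes. The data sit comfortably within the 20–60% range where weighting helps, so the usual hybrid weighted ASTRAL analysis is appropriate.

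1. Keep all gene tree branches, including weak ones, since the weights will discount them.

2. Calculate aBayes support for each internal branch.

3. Rescale each support s to (3s − 1)/2. A branch has three possible local resolutions, so an uninformative value of one third becomes zero, while certainty remains one.

4. Run hybrid weighted ASTRAL on the trees with their rescaled supports and branch lengths.

5. Cross-check with weighted ASTRID. It sums supports along the path between two species, counting terminal branches as one, and averages over genes containing both. It then imputes unobserved pairs and builds a balanced minimum evolution tree. It is roughly a hundred times faster, although it is not statistically consistent under random deletion.

6. Report the hybrid weighted ASTRAL tree, noting any sedge clades that the cross-check contradicts.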